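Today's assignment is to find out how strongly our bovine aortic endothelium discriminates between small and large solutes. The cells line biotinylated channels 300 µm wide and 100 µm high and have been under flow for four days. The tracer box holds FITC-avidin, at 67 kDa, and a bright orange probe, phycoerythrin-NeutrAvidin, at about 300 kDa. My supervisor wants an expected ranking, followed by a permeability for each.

Before I rank anything by size, I need to know whether the probes take the same path. The ranking can fail with polymer-coated streptavidin quantum dots, which appear to pass through cell bodies and can outrun a much smaller protein. My orange probe, though, is a protein conjugate. Both of my tracers are expected to use junctions, so the usual reasoning holds. I predict that avidin will be faster, perhaps about threefold, and I can read the ratio as junctional size selectivity.

Here is what I will do.

1. I will check in unseeded channels that brightness is proportional to concentration and that the coating binds far more tracer than a run delivers. A saturated surface would flatten my curves.
2. I will perfuse each protein at about 0.1 µM in 1% albumin and record its luminal intensity, I₀.
3. Every two minutes for about twenty minutes, I will briefly flush out free tracer and image the captured signal, I.
4. Since captured tracer accumulates, the slope gives me the flux. I will calculate P = (dI/dt)(V/A)/I₀, making sure both intensities represent amounts in the same segment. For width a and height b, the volume-to-area ratio is ab/[2(a+b)], which here is 37.5 µm, or 0.00375 cm. With time in seconds, P comes out in cm/s.
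5. I will overlay the deposits on cell outlines and nuclei. Resting protein deposits will be faint, so I will finish with 10 nM platelet-activating factor to reveal the leak sites. I expect avidin along cell borders and the larger protein mainly where three cells meet.

The exact ratio may differ between cell types, so I will report the one I measure. Nothing in this pair of tracers calls for changing the ordinary prediction that the smaller crosses faster.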